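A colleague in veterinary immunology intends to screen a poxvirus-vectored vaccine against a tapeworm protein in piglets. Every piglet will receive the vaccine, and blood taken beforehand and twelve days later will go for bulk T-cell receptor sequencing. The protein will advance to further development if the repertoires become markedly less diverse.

Every piglet gets protein and vector together, so the baseline bleed cannot tell their effects apart. In mice given lentiviral vectors, blood diversity drops roughly tenfold after priming with or without an encoded antigen, which is reason to check in pigs. Sample a few piglets each on vaccine, matched empty vector and buffer at the planned times, using buffer to expose handling or library effects. Should both vector groups lose diversity, look for differences in clonotypes above 1% and in single β-chain segments. Advance the protein on repertoire evidence only where it goes beyond the empty vector.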